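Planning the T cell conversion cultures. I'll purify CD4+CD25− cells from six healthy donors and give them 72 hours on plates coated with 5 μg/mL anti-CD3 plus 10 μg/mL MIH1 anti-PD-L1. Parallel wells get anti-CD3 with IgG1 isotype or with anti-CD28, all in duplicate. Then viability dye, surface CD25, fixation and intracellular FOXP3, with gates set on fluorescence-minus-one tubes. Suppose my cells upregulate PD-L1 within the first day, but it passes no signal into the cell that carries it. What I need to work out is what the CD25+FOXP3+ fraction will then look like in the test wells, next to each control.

Without signalling through PD-L1, coated MIH1 mainly tethers the cells, leaving anti-CD3 as the stimulus. Could this clone induce FOXP3 by binding something else? It would have to cross-react with a stimulatory T cell receptor, which I have no reason to expect, and the isotype covers generic IgG1 effects. Any blockade of PD-1 contacts should be modest with immobilized antibody.

Activation alone induces CD25 and transient FOXP3 in some human conventional cells, and CD28 costimulation usually increases this through stronger activation and IL-2.

The test wells should therefore show a modest, donor-dependent CD25+FOXP3+ fraction, about equal to the isotype wells and probably below the anti-CD28 wells.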